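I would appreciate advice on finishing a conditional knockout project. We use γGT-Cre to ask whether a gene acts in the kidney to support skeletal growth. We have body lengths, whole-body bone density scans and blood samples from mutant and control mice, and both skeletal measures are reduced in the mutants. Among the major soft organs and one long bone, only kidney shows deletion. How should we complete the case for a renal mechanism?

Both of your outcomes include the vertebral column, yet your only bone sample came from a limb. These have different embryonic origins, and γGT-Cre can leave spinal deletion with no signal in long bone. A locally malformed backbone could therefore alter both outcomes without involving the kidney.

Begin by assaying excision in several mutants, keeping vertebrae, cord and tail bones apart and using muscle as a germline check. In parallel, record tail shape in newborns and X-ray both genotypes, however healthy they appear, counting wedged and fused vertebrae.

Should the spine show deletion, regard the two global measures as possibly confounded. Reanalyze the scans by region and see whether deletion-free limbs change along with blood minerals and hormones. That would support a systemic contribution, which may coexist with a local one. Confirm it using an adult-induced tubule driver.

Little is known about which spinal cells recombine, so trace them with a reporter and ask whether they express your gene. Until the spine is sampled, name the tissues tested and state that axial deletion remains unexcluded.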